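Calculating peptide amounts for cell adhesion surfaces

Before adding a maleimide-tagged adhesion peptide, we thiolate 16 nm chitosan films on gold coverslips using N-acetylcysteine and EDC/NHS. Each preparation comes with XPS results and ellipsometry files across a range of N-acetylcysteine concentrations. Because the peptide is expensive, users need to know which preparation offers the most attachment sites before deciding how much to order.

Base the order only on films shown to be intact. Scaling it to total sulfur assumes that all sulfur belongs to chitosan, yet abundant thiol can apparently push the polymer off and occupy the gold. Sulfur bound there offers no site for maleimide.

1. Gather buffer-only, EDC/NHS-only and thiol-only coverslips from the same run. They reveal handling losses, coupling adducts and simple adsorption, respectively. Check that the finished reaction mixtures were near pH 6.5, since chitosan dissolves in acid.
2. Compare dry thicknesses. Anything below the buffer-only value has lost film. Being below only the EDC/NHS value may just mean fewer adducts.
3. Restore Au 4f to the composition table if it was omitted. Good coverage typically leaves gold at a fraction of a percent, and an increase coupled with thinning marks detachment.
4. Resolve S 2p into gold thiolate near 162 eV, thiol or disulfide near 164 eV, and oxidized sulfur or MES residue at 168–169 eV. Only the middle component can include usable sites.
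5. Set aside every preparation with film loss or thiolate. This is the decisive step. Either sign is enough, because films thin and expose gold before thiolate can be seen. Subtracting thiolate will not salvage them, as the remaining sulfur may not be on chitosan.
6. For the rest, compute total sulfur × the 164 eV area fraction, and pick the lowest concentration where it flattens. This is a relative ranking that includes disulfides, which do not react with maleimide, so size the order with a small peptide titration on that preparation.
7. Hold spare coverslips in phosphate-buffered saline at 37 °C for a week and repeat the measurements, because the sites must stay anchored during culture.

The displacement explanation rests on limited, indirect evidence. Use replicates to find where your own films begin to fail, particularly as sulfur on sound films may be barely detectable.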